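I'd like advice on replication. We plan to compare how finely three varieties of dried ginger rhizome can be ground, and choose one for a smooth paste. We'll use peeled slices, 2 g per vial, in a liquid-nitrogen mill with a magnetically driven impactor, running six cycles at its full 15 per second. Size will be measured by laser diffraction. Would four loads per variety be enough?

Before counting loads, notice that you are treating the result at full power as the best achievable. Output often peaks at a gentler setting, because extra force brings losses of its own. Bacteria sonicated too hard give an extract that is worse at making protein, possibly because interfering material is released along with the useful machinery.

Your rate could be overshooting as that sonication does. All three varieties would then look harder to powder than they are, perhaps by different amounts, and replication would only make the misleading figures more precise.

With dried root, this type of mill can give particles twice as large at 15 per second as at 10, and additional cycles don't recover the fineness. Rhizome may behave similarly, but that needs checking. Spend your first twelve loads on rates of 8, 10, 12 and 15 for each variety, using four 3-minute cycles. Confirm each best rate and its neighbours with separately milled loads, then find the duration at which size levels off. Use the scatter between independent loads under those programs to decide whether four is enough.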